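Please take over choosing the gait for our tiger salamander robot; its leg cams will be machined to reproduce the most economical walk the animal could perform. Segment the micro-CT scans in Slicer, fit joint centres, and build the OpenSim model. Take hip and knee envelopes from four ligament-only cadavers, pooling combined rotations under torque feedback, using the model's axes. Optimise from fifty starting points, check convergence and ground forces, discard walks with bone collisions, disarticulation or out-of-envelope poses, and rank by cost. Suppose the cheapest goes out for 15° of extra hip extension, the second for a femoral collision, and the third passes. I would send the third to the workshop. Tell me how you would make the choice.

The choice depends on whether each rejected walk is really impossible for the animal. Fifty starts and the convergence checks make a poor optimum less likely. Shared axes and combined rotations also address the usual errors of mismatched coordinates and treating each rotation as independent.

The femoral collision is reasonably persuasive. Micro-CT shows salamanders' thick joint cartilage poorly, but provided the model preserves the scanned joint spacing, adding cartilage would not make room for bones that already intersect. I would leave the second walk out.

The hip extension is less secure. Removing muscle usually frees a joint, so it is tempting to treat a ligament-only envelope as an outer limit. But consider the living hip late in stance. The foot is planted, the trunk bends, and body weight and the tail-based retractor muscles load a soft, largely cartilaginous joint. The femoral head can slide and the capsule can stretch. A dissected hip instead follows the paths the operator explores and stops at a chosen torque, with tissues that may have changed through storage or drying. Pooling four cadavers captures individual variation, but all four share those loading conditions. A living salamander might therefore use poses outside the envelope, and I cannot assume that 15° is beyond that discrepancy. Since the cams will fix the gait in metal, a false rejection would be expensive.

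I would add one check before machining: record live tiger salamanders walking, ideally with biplanar X-ray video, and compare their hip poses with the envelope in the model's axes. If they exceed it, expand it to include the observed poses and rerank, sending the cheapest walk if it then passes. If they stay inside, send the third. I am fairly sure the cadaver limit alone cannot settle this, though unsure which walk will win.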